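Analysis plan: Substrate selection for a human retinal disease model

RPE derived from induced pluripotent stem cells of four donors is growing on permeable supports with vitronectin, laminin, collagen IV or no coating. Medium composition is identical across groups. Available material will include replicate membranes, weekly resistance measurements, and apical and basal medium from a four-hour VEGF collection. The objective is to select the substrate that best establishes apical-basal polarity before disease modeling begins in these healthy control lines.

The primary endpoint will be the basolateral:apical localization of bestrophin-1 (BEST1). The four-hour VEGF ratio will not determine selection, because it can be flat or inverted in polarized cells on coatings and so favor uncoated supports. The mechanism is unsettled, and experience with porcine cells may not transfer fully. We will therefore confirm that BEST1 is detectable in each line and plot both measures together.

1. All groups will be sampled at the same age, about day 28, or later together if BEST1 is still weak. A resistance plateau will not trigger sampling, since morphology continues to change afterward.
2. Resistance will be analyzed as a continuous variable, without an exclusion threshold.
3. Membranes will be fixed for 30 minutes in 4% paraformaldehyde, and a portion will be reserved for ZO-1 and actin staining.
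4. The remainder will spend 30 minutes each in 10% and 20% sucrose, followed by 30% overnight at 4 °C. It will then be embedded, frozen and cross-sectioned at 10 µm.
5. Sections will be stained for BEST1 and nuclei and imaged at about 63× with constant settings. Confocal side views will be accepted only if both surfaces are shown to be resolved through the pigment.
6. The index will be (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area). Values above one will indicate correct polarity.
7. Indices will be averaged within donors, and substrates ranked by the mean across donors. Differences within donor variation will count as ties, resolved by resistance, epithelial morphology and culture success.
8. The selected substrate must also show unbroken junctions, circumferential actin and few mesenchymal cells.

A volume-corrected, 24-hour VEGF collection will be added before fixation as a secondary endpoint. Because longer sampling may not eliminate coating effects, a conflicting VEGF result will be reported but will not by itself alter the selection.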